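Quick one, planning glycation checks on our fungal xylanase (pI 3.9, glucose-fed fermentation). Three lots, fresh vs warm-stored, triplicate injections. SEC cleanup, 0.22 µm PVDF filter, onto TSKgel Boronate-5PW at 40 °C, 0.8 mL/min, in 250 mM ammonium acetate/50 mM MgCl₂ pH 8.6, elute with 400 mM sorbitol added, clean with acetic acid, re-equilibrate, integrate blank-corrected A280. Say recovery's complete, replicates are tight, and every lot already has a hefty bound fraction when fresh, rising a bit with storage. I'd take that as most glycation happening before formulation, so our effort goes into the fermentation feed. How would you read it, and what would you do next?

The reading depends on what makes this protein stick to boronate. The untested assumption is that unglycated enzyme flows through in this buffer. Complete recovery and tight replicates say nothing about that. A protein of pI 3.9 is repelled by the ligand at pH 8.6, so screening the charge with salt looks sensible, but theory cannot say whether binding stays selective.

That answer comes from a small body of experimental data on acidic xylanase on this column: 250 mM ammonium acetate retains unglycated protein, and magnesium also raises binding. At about 100 mM acetate alone, little fresh enzyme binds, yet most glycated protein is still caught. The large fresh fraction therefore risks being a salt-induced background that makes the storage increase look minor.

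Before redirecting effort to the feed, rerun fresh and stored samples in 100 mM ammonium acetate, pH 8.6, with no magnesium and the same 400 mM sorbitol elution. Use intact MS on both fractions to check that the +162 Da species bind and unmodified enzyme passes through.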